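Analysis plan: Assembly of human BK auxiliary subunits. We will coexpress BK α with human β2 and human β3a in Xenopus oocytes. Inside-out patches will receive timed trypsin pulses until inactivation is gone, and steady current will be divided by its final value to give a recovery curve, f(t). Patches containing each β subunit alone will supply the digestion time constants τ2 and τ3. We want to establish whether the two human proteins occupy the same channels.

Injected proportions may misrepresent incorporation, since human β2 masks mouse β3a at equal doses. That bias may differ for human β3a, so we will retitrate, starting with 1-, 4-, 8-, 12- and 24-fold β3a relative to β2, using the same stocks and oocyte batch.

Injected amounts Q2 and Q3 will give the effective β2 fraction p = sQ2/(sQ2 + Q3). Provided digestion rates differ, we will compare residuals for mixing, f = [1 − pa − (1 − p)b]^4, and segregation, f = p(1 − a)^4 + (1 − p)(1 − b)^4, where a = exp(−t/τ2) and b = exp(−t/τ3). Each model gets one fitted β2 advantage, s, shared across all ratios.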